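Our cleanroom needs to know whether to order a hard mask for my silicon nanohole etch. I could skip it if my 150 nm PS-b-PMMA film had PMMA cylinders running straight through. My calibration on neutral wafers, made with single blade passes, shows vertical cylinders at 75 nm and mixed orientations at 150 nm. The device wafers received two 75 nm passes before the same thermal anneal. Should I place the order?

Orientations like those in your calibration are selected early in heating, and stacked coats apparently make that selection separately, before they merge. Your 75 nm result is therefore the better guide, although the total matches your 150 nm entry. Provisionally expect two vertical layers that align and fuse, which could make the hard mask unnecessary.

Joining is not guaranteed, so check before ordering. Infiltrate the PMMA in a device offcut with metal oxide, strip the polymer and inspect the cross-section. If the columns span the film, proceed to a test etch.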